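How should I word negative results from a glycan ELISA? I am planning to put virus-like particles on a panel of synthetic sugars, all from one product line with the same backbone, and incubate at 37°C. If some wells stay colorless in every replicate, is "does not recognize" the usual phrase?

Your sugars all share one backbone and one temperature, so replicates would simply repeat any miss. Canine norovirus particles can bind a glycan on albumin that they miss on polyacrylamide. A few experiments also show weak binding at 4°C to glycans blank at 37°C. With your particles, don't assume the carriers match or that albumin is best. Screen on both, repeat negatives at 4°C, and check the pattern against phenotyped saliva. For anything still colorless, write "no binding detected" and name the conjugates and temperatures you tried.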